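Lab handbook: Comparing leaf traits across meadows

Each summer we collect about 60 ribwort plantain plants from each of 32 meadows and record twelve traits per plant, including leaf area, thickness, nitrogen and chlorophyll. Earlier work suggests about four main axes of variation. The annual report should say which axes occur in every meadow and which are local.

1. Standardize traits within meadows, so that differences in means and spread drop out.

2. Fit all meadows together. Separate PCAs each absorb their own noise, so identical axes often miss .95 congruence, even after optimal rotation.

3. Model meadow i as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ, with 4−s common loading columns in C and s specific to its cluster in Bₖ. Initialize C from pooled PCA and Bₖ from cluster residuals.

4. Decompose Xᵢ[C, Bₖ] = UDVᵀ by SVD and set Fᵢ = √nᵢ·UVᵀ for nᵢ plants, which keeps scores uncorrelated. Regress all data on common scores for C, and cluster data on specific scores for Bₖ. Iterate, moving meadows to their best-fitting clusters.

5. Use 25 random partitions plus the all-specific solution, because starts can stall. Choose the cluster count from a scree plot of all-specific fits.

6. Plot explained variance for s = 0 to 4 and keep the s where gains level off. This step matters most, because sharing is supported when imposing it costs little fit.

7. Inspect neighboring solutions before reporting C, since similar local axes can pass as common.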